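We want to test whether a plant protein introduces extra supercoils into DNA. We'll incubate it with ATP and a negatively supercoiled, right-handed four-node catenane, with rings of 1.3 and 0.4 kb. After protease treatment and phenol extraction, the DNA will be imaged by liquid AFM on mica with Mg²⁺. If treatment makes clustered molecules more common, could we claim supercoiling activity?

Protein bridging the strands would be the usual objection, but you are removing the protein before imaging. The weak point is reading more folding as more strain after the specimen has been adsorbed. A surface can hide the folds due to strain, while relieving that strain permits folds of another origin.

Your substrate will lose most of its plectonemic crossings on landing. Its right-handed link favours positive writhe, which probably produces a tight loop once negative supercoiling no longer opposes it. A trace of nicking nuclease could therefore be reported as a supercoiling enzyme.

You couldn't make the claim, because on Mg²⁺ mica this catenane looks more clustered when nicked than when supercoiled. Image a mock reaction and a deliberately nicked sample beside your treated DNA, scoring all shapes before dropping untraceable molecules. Then run all three on a chloroquine gel to distinguish nicked rings from closed rings with altered linking number. If the product migrates with the nicked control, nicking is enough to explain the clusters.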